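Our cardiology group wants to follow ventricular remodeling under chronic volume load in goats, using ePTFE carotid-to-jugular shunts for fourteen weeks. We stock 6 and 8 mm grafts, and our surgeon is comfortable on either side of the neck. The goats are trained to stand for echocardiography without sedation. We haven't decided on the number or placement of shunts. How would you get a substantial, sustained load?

Most people would worry about anesthetics distorting the cardiac measurements, but your goats will be scanned awake. The choice that matters is whether you gain flow by recruiting both of two vessels that back each other up. Once both are committed, a complication common to them leaves no healthy alternative path.

A shunt can provoke stenosis where it enters the jugular. With one on each side, both veins can narrow within about four weeks, and the obstructed drainage can cause brain edema. You could lose goats early, and might blame their dullness on heart failure. This hasn't been everyone's experience, so verify what the veins do in your hands.

Use one shunt and preserve the opposite jugular, which should keep an outlet for the head. Pilot the 8 mm graft beyond four weeks to learn whether it gives enough load. Its vein may still narrow, so measure shunt flow and image both jugulars weekly. If a second shunt proves indispensable, start with a small cohort and agreed neurological humane endpoints. Have bilateral narrowing reviewed promptly by your veterinarian even if the echocardiogram is reassuring, and handle head pressing, ataxia or seizures as emergencies.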